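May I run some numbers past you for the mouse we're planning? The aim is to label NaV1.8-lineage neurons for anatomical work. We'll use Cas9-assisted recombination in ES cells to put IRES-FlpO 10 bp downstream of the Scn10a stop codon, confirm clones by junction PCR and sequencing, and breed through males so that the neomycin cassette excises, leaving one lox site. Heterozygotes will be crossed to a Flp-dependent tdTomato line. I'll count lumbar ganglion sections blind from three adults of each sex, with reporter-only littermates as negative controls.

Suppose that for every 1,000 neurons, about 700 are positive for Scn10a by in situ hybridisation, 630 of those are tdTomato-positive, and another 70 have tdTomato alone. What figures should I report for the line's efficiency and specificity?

I'd report 90% efficiency and 90% specificity, with specificity defined as the share of labelled neurons that are Scn10a-positive.

For efficiency, I start with the 700 neurons that express Scn10a. You label 630 and miss 70, so that's 630/700. For specificity, I start with the tdTomato-positive neurons, which number 630 plus 70, so that's 630/700 again. The two match only because the missed and tdTomato-only groups happen to be the same size.

I'd spell out those denominators, because someone using the diagnostic definition of specificity would ask how many Scn10a-negative neurons stay unlabelled. That is 230 of 300, or about 77%. Giving all four counts (630 double-positive, 70 Scn10a only, 70 tdTomato only and 230 neither) lets readers calculate either.

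The group I pause over is the 70 with tdTomato alone. Could they mean that Flp is active in the wrong cells? The reporter switches on permanently, whereas in situ hybridisation shows expression at the time you take the tissue. Neurons that expressed Scn10a earlier, or now express it below your detection threshold, would land in this group and still belong to the lineage you want. Some mismatch is therefore expected, especially in a knock-in driven by the gene's own locus. Even if every one were ectopic, they would make up only a tenth of your labelled neurons, and your figure already counts them against you. I'd simply describe it as agreement with adult Scn10a expression. Your reporter-only littermates will show whether there is any Flp-independent leak.

Finally, I'd calculate both percentages for each mouse and give the mean and spread across the six animals, with the sexes marked. With those numbers, you'd have a good line for anatomical work on lumbar NaV1.8-lineage neurons.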